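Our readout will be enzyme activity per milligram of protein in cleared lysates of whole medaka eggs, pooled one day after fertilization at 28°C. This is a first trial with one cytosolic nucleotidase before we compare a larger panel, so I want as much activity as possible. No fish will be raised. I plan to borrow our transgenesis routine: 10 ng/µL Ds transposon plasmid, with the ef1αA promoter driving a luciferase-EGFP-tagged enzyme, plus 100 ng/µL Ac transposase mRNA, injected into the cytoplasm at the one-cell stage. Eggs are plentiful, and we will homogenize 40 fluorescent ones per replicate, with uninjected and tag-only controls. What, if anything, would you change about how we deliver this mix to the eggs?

I want the most enzyme per milligram of whole-egg protein at one day. Much of that protein will be yolk, which should be similar across groups, so the gain has to come from total expression per egg. The routine was designed for something else, namely getting DNA into cells that form the germline while keeping the fish healthy.

Timing seems adequate, since zygotic transcription starts well before harvest. Integration is unnecessary, but the transposase may help retain the construct, and I have no firm reason to remove it. Pooling 40 eggs averages out mosaicism, and the two controls cover endogenous activity and the burden of injection and tag expression.

That leaves the injection site. Cytoplasmic injection makes sense for transgenesis, but here enzyme made outside the embryo proper counts equally, because the whole egg is homogenized. The yolk syncytial layer is transcriptionally active and can express unintegrated plasmid strongly. The yolk should also tolerate a larger volume than the small blastodisc, and is easier to hit. Injecting there could therefore yield more enzyme.

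Can I simply switch? Medaka yolk is a single membrane-bound mass, so I can't assume that DNA will move out of it as it does in zebrafish. Cytoplasmic injection should also supply some plasmid to the syncytial layer as it forms. These principles don't tell me which route wins, but the difference could be substantial and would carry through the whole panel. With plentiful eggs and a first trial already planned, finding out is cheap.

Would the measurement treat both routes fairly? Fluorescence spread over the yolk may look dimmer than the same amount concentrated in the embryo, so choosing the brightest eggs could mislead me. Luciferase in the cleared lysate would show how much fusion protein is recovered, although nucleotidase activity must decide the matter.

I would keep the mix and split this trial's clutches between the usual cytoplasmic injection and injection into the yolk just beneath the blastodisc, both at the one-cell stage. Each route should have its own tag-only control, with pools drawn at random from live, detectably fluorescent eggs. The panel then goes ahead with whichever route gives more background-subtracted activity per milligram.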